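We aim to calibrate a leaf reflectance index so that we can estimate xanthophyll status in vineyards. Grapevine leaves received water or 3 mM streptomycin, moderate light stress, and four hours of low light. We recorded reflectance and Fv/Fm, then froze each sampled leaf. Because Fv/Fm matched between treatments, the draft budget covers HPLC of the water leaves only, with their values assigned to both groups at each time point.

We will pair each spectrum with that leaf's own pigments and exclude leaves lacking HPLC. Streptomycin can delay epoxidation, apparently indirectly, despite matching Fv/Fm and a nuclear-encoded epoxidase. Borrowed values could therefore understate late de-epoxidation in treated leaves by roughly ten percentage points and bias the calibration.

We will calculate DEPS = 100 × (Z + 0.5A)/(V + A + Z) from zeaxanthin, antheraxanthin and violaxanthin, then regress it on reflectance. Since the effect has little independent confirmation, we will also assay a treated subset and compare the declines.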